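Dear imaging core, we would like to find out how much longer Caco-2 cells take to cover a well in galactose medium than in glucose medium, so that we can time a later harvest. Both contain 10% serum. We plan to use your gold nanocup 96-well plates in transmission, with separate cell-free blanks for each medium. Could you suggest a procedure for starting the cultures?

Thank you for the details. People often worry that two media differ in refractive index, but your separate blanks allow for that. We would give more thought to the fact that you are inferring the state of a whole culture from a thin slice at its base. Methods that sample only an interface respond to how much material reaches it, as well as to how much is present. Cells that are few or that spread badly put little within range of the gold. Both curves could then rise faintly and unevenly, and you could set the harvest too late or miss a real difference.

We suggest coating with polyethyleneimine (PEI), whose positive charge draws cells down and helps them flatten. With Caco-2 it can give more attachment and signal than serum on bare gold, poly-L-lysine or collagen IV. The benefit isn't seen in every lab, so please book a pilot comparing surfaces in both media. Keep a few uncoated wells in the main run too, in case PEI conceals a difference in attachment.

Apply 50 µL of sterile PEI at 100 µg/mL to sample and blank wells for two hours at 37°C. Free PEI is toxic, so wash twice with sterile water before recording baselines in each warm medium. Seed 20,000 cells in 100 µL, because half that number can give only a sparse signal.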